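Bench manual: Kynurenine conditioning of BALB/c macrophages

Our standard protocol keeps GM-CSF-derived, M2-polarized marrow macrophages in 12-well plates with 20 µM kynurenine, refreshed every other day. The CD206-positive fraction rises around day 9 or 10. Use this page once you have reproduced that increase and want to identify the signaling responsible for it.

Inhibit kynurenine breakdown and attempt a rescue with quinolinate before testing any receptor. Macrophages make quinolinate during these long cultures, so going straight to kynurenine's familiar aryl hydrocarbon receptor can misassign the effect.

1. Plate vehicle, kynurenine and quinolinate wells, using 20 µM of each metabolite, with and without the kynurenine 3-monooxygenase inhibitor UPF648. This is the essential comparison, because only kynurenine should lose activity.
2. Stain on days 6 and 10, since a mediator should outpace its precursor. Include NAD+ wells to check for activity further downstream.
3. Submit pellets and supernatants for mass spectrometry. The inhibitor wells are interpretable only if quinolinate production falls.
4. Measure CD8 proliferation, because CD206 alone does not establish suppression. Start near 5:1 T cells to macrophages, seeking a ratio where controls hardly suppress.
5. If rescue succeeds, test the working model of NMDA receptor activation, Foxo1 loss and PPARγ derepression. Use knockdown alongside agonists and antagonists, as the receptor has little genetic support.
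6. If quinolinate is absent or a confirmed block changes nothing, turn to direct signaling or another branch.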